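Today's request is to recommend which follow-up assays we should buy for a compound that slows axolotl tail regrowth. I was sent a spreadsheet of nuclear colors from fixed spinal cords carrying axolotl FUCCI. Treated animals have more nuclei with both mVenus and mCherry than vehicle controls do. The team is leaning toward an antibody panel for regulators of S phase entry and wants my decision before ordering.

The purchase assumes that the extra nuclei are at G1/S. But the Cdt1 probe comes back before division, so a delay at G2/M could produce the same spreadsheet. I need to place those cells before we spend anything.

I will repeat both conditions with EdU present up to fixation. Exposure has to outlast G2 plus M, normally around nine hours here, yet end before labeled daughters reach G1/S. A quick pulse would leave both candidates blank.

After separating mitoses by chromatin, I will read EdU-negative double positives as G1/S and EdU-positive ones as G2/M. Each animal's G1/S fraction is its double-positive fraction times the negative share. Whichever class expands will guide the order.

The compound could prolong G2, leaving late cells unlabeled, so each condition needs its own controls. Mitoses and most mCherry-only nuclei must be labeled, or I lengthen exposure. Many labeled mVenus-only nuclei mean I shorten it.

Not every lab finds the same reporter behavior, so I will also film our cells through a full cycle.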